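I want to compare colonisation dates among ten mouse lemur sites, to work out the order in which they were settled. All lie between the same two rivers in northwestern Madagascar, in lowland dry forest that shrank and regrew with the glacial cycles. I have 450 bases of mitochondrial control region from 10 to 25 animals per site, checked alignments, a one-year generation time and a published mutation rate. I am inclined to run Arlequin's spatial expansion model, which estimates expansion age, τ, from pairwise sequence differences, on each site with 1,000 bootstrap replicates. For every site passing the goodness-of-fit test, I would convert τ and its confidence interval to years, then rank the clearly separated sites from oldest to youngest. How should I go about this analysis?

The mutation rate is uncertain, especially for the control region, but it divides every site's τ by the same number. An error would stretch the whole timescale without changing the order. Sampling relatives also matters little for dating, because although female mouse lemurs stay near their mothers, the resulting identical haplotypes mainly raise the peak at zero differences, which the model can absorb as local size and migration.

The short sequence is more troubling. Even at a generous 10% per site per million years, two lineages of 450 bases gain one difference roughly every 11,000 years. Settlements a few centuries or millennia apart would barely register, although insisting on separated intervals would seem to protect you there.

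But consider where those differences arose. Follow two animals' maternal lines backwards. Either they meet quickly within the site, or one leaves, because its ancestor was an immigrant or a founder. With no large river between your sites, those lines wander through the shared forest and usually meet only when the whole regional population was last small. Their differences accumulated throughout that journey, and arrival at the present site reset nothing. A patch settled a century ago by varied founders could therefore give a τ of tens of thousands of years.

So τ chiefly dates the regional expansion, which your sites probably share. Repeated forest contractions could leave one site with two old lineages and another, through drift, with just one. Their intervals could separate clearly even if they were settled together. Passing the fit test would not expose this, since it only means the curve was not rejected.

Would τ even be a sound regional date, then? If the forest regrew more than once, pairs of lineages could meet in either of two contractions, producing two nonzero mismatch peaks. The model has room for only one. A fit might compromise between them or choose one, and its equations alone do not tell me which. Limited experimental evidence suggests that it tends to follow the dominant peak and still pass, so sites sharing a history can receive dates several times apart. Plotting the observed and fitted curves together would expose that.

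I would drop the settlement ranking and first inspect the distributions for each site and for all ten pooled. If one peak recurs and fits, convert τ to a regional date. If two recur, simulate one and two expansions with your sample sizes, then date each supported peak separately across plausible mutation rates. I am confident that passed fits are insufficient, but any two-expansion history would stay provisional, because old subdivision can leave similar peaks.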